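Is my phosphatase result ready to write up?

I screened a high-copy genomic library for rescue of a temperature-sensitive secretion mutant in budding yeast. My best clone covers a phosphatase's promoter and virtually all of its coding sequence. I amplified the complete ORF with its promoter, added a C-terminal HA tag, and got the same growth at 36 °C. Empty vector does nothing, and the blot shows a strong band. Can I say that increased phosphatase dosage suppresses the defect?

Test the full-length phosphatase without a tag before you say that. Amplify it from wild-type DNA with its own promoter and 3′ UTR, put it in the library vector, and spot it on the same plates as your original clone, the HA version and empty vector.

My concern is your phrase "virtually all." If the insert ends before the stop codon, ribosomes continue into the vector and attach foreign residues. HA also attaches foreign residues, so both plasmids could work because the normal C terminus is disturbed. Neither your blot nor your empty vector can distinguish that from dosage.

Sequence both junctions, translate the phosphatase frame to its first stop, and list the residues lost and gained.

Comparable rescue by the untagged gene supports your claim. If it fails, keep the hit. Rebuild the exact library allele and compare it with a full-length version bearing an unrelated tail, using identical regulatory sequences. Rescue by both means that altering the end matters, although no particular tail is required. For now, you can write that the HA-tagged construct is sufficient.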